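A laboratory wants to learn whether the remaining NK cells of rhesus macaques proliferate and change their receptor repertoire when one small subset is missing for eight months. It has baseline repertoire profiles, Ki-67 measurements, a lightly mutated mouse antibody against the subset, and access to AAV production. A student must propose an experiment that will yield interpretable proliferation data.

Which early choice most affects interpretation?

The student should omit routine immunosuppression, which itself changes proliferation, and defer framework grafting, which can impair binding. Both seem necessary if one extrapolates from vectored HIV antibodies, but their heavy mutation is linked to anti-drug responses. Mouse variable domains can persist without either precaution.

What should be tried first?

The student should pilot those domains unchanged in a tagged rhesus IgG1-LS antibody. The vector needs a CMV enhancer/chicken beta-actin promoter, furin-P2A joining the chains, and three miR-142 target sites in its 3′ UTR. After expression and allotype binding are verified, AAV9-seronegative animals receive 3 × 10^12 AAV9 genome copies/kg over six muscle sites.

When can repertoire changes be read as following depletion?

Serum antibody must persist, and tag staining must exclude coated cells masquerading as receptor-negative ones. Loss of receptor-bearing T cells also needs checking. Brief, low anti-drug responses are acceptable unless antibody crashes and targets recover. Because little evidence exists across antibodies or in uninfected animals, the pilot must establish durability.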